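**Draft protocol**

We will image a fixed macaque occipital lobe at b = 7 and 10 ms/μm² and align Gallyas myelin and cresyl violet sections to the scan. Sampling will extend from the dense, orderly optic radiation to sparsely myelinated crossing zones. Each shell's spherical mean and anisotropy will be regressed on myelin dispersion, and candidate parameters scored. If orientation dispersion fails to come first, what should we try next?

**Comments**

The sampling follows a gradient along which two properties change, while the analysis names only one. Whatever the omitted property does to the measurement gets charged to the named one. Yeast geneticists meet this when they use volume gained to judge the timing of division: slow growers gain less and seem to commit early, even when their timing is normal.

Here the omission is myelin density, which drops toward the crossings. It could lead you to discard a perfectly useful dispersion measure.

The likely winner of your draft analysis is extra-axonal space replacing axons. That change reduces anisotropy much as dispersion does, so the decision rests on a small movement of the spherical mean, which the density gradient provides. Fitting the metrics jointly can reverse even a near-certain verdict, although experience with this is limited.

1. Extract area fraction and dispersion from both stains, and examine their correlations.
2. Centre all four and fit them in one model with an intercept.
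3. Scale each metric's slopes by its 0.1th to 99.9th percentile range, bootstrap voxels, and rescore.
4. Look for unchanged means in the adjusted dispersion pattern. If no candidate matches the pattern, report it as unexplained.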